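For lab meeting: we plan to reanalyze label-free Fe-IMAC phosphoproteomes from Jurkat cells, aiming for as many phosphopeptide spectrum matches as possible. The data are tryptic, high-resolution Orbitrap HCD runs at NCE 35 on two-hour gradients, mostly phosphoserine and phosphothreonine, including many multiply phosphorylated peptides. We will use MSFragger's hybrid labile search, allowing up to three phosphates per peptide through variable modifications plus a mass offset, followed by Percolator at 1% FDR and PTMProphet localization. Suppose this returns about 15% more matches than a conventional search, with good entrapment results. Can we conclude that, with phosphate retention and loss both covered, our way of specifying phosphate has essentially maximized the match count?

I first need to know whether the 15% gain is real. A larger search space and Percolator rescoring could inflate the count, but good entrapment results argue against that. Uncertain localization is a separate matter, since a match can have the right sequence and phosphate count without a secure site. So I accept the improvement, though beating one conventional search says little about how close we are to a maximum.

The stronger claim rests on retention and loss both being covered. A variable modification makes the search expect phosphate on the fragments containing that residue. A labile offset accounts for phosphate in the precursor mass while allowing fragments to lack it. For a singly phosphorylated peptide, those two descriptions cover the main possibilities fairly well.

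For multiply phosphorylated peptides, the allocation matters. If our offset is a single 79.966 Da, as I read the plan, only one phosphate can be treated as labile. A triply phosphorylated peptide must then carry the other two as variable modifications, so fragments that have lost two or three phosphates may go unmatched. The precursor is within the search space, but its spectrum can still score too poorly to pass at 1% FDR.

Could that be a negligible corner of these data? I doubt it. Phosphoserine and phosphothreonine lose phosphate readily, NCE 35 is energetic enough to make multiple losses plausible, and we have many multiply phosphorylated peptides. Entrapment cannot reassure me here, because it measures false identifications and says nothing about missed ones. Offsets for two and three phosphates could recover such spectra, although the changed search space might cancel some of the gain.

I would report the 15% improvement without claiming a maximum, because there is a real risk that we are still missing multiply phosphorylated peptides. Before fixing the settings, I would compare a search that adds offsets of 159.933 and 239.899 Da, with correspondingly fewer variable phosphates, under the same FDR and entrapment checks.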